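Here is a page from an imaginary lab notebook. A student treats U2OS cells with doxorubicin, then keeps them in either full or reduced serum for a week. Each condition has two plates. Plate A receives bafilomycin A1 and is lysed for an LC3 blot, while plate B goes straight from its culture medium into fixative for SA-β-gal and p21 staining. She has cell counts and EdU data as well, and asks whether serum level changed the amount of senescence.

A hasty verdict would discard her staining because bafilomycin appears on the page, and that would waste a useful measurement. The drug can suppress SA-β-gal for a week after washout, but the cells must have been exposed to it. Look at where it went. Only plate A received it, and she stained plate B. She should therefore count blue cells as usual, apply one threshold to both serum conditions, confirm arrest with p21 and EdU, and compare the fractions and numbers per plate.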